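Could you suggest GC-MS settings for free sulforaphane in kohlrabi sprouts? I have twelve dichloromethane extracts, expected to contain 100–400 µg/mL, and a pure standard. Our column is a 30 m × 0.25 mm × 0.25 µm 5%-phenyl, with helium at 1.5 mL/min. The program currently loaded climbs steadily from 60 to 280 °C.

Change the oven first, because sulforaphane can decompose during its minutes in a hot column. Hold at 150 °C until it has fully eluted, starting with 14 minutes, and only then climb to 280 °C. Use a 225 °C inlet at 20:1 split and leave the transfer line at 250–290 °C, since those brief exposures cost little.

Column losses are not well quantified, so run your standard and trace the product, 3-butenyl isothiocyanate (m/z 113), throughout. Checking only its sharp early peak misses column breakdown. If a broad hump with its spectrum precedes sulforaphane, lower the elution temperature.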